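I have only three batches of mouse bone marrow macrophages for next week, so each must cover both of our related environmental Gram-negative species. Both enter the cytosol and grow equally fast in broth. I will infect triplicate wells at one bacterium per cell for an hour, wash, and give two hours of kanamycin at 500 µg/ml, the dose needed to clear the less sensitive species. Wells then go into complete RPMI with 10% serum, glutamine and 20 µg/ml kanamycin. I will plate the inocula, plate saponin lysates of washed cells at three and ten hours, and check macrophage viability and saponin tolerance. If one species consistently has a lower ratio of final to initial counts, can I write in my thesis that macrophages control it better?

One species may be taken up more readily, but dividing the ten-hour count by the three-hour count largely removes that difference, and the plated inocula will reveal unequal dosing. Saponin might kill one species more readily, or one might destroy its host cells and be lost in the washes. Our tolerance and viability checks address both possibilities.

Kanamycin is harder to dismiss, because we already know the species differ in sensitivity. The assay assumes that the drug stays outside the macrophages. Aminoglycosides cross membranes poorly, but macrophages continually drink their medium, and some drug gets inside, increasingly so with dose and time. If the bacteria encountered even two percent of our 500 µg/ml, that would be 10 µg/ml, enough to inhibit many susceptible Gram-negatives. We do not know the real fraction, but a dose chosen for the hardier species leaves less safety margin for the other. Living in the cytosol does not guarantee protection, since bacteria can meet the drug in vacuoles, and rupturing those may release it.

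Dropping to 20 µg/ml would not promptly remove drug already taken up, and suppression can outlast exposure. The more sensitive species could therefore grow less between three and ten hours even if macrophages treated both identically. Equal growth in drug-free broth cannot exclude this, and all three batches would repeat the same bias. If the less sensitive species had the lower ratio, this explanation would be much less plausible.

There is thus a substantial risk of crediting macrophages with the antibiotic's work, and the ratio alone will not support the thesis sentence. Within each batch, we should add wells given the lowest brief kanamycin treatment that clears each species, followed by washing and drug-free medium. We should also plate their supernatants to check that extracellular growth is not inflating the counts. If the gap persists under those conditions, we can write with reasonable confidence that macrophages control that species better.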